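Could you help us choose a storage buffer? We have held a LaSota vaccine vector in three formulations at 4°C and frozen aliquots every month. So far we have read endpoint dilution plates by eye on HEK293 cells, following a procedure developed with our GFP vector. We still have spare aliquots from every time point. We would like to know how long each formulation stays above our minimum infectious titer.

Secure the titers before fitting any curves. Your vaccine may leave only scattered round cells on HEK293, however well the reporter performed. Missed wells pull titers down, making a formulation appear to cross your minimum too soon, and inconsistent misses can scramble the ranking. Here is my plan.

1. Qualify the assay with the vaccine itself. Run one aliquot on triplicate plates of Vero in VP-SFM and of your current system, plus any other candidate media. Favor prompt, unmistakable damage, the highest titer and healthy mocks. I expect Vero to win, but the evidence is modest and mixes cell and medium effects. DF-1 is a poor candidate because infection may stay invisible.
2. Assuming Vero wins, seed adherent cells at 15,000 per well in 100 µL of serum-free VP-SFM containing glutamine.
3. After a day, remove the medium and add 100 µL of tenfold dilutions of your spare aliquots, eight wells each, with 1 µg/mL TPCK-trypsin. Include mocks with equal trypsin and a vaccine positive control.
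4. Incubate at 37°C, reading on day 4 and again on day 7. A positive well has clustered rounded cells or a disrupted monolayer not seen in mocks. Expect that clusters may be small.
5. Compute log10(TCID50/mL) = x + (S − 0.5) + 1 for these volumes and steps. Take x as the log10 reciprocal of the last all-positive dilution, and S as the sum of positive fractions starting with that dilution.
6. Cross-check your calls with 100 µL of Alamar blue, diluted 1:10 in PBS, for four hours. Subtract the 600 nm absorbance from the 570 nm value, and treat readings below every mock as positive.
7. Plot log titer against storage time, using only the new day 7 values, and find where each fitted curve meets your minimum.

Replicate titers vary by around 35%, so distrust small differences between buffers. Test antigen expression separately, since cell damage cannot establish it.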